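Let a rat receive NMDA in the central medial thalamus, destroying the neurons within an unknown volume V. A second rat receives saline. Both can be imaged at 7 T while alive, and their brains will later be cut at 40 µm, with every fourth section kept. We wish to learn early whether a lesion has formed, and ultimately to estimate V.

Excitotoxicity rapidly causes oedema, which brightens T2 images; saline barely does. Brightness, clear and most extensive at one hour, therefore separates success from failure. Oedema also reaches surviving tissue, so it occupies about 5V, too variably to invert.

Later, glia populate the lesion. Cresyl violet stains them, obscuring the boundary, so low-magnification tracing yields about V/2, and less after months. NeuN marks only neurons, hence V = summed NeuN-free area × 4 × 0.04 mm.

The ratios are empirical and laboratories' findings conflict, so test them against your own scans and sections.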